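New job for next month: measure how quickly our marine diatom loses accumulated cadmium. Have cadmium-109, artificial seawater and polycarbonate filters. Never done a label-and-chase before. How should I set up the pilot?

Start with one exponential culture split into three bottles, and aim to learn the timescale and how much label is merely on the surface.

1. Use acid-washed polycarbonate bottles and defined medium, such as Aquil, with constant light and temperature. Keep cadmium nontoxic, counting the stock's carrier, and fix zinc and manganese, which affect uptake.
2. Label for 24 to 48 hours, starting around 1 kBq/mL. Count a test filter, aiming for a few thousand cpm per sample.
3. Collect on 1 to 3 µm filters under gentle vacuum, below about 100 mm Hg. Soak for 5 to 10 minutes in 1 mM EDTA in seawater, then rinse without letting cells dry.
4. Resuspend in unlabeled medium containing the usual EDTA to limit reuptake. Add a parallel chase with nontoxic cold cadmium to test exchange.
5. Filter 10 mL at 0, 0.25, 0.5, 1, 2, 4, 8, 24 and 48 hours. Gamma count filters, filtrates and whole culture, and record cell density.
6. Include cell-free filter blanks and a killed-cell control.

Fit cell-associated activity per mL of culture, because division lowers activity per cell without any efflux. Expect fast and slow phases. If filtering damages the cells, centrifuge gently instead. Rehearse without tracer, and clear the cadmium waste route with radiation safety.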